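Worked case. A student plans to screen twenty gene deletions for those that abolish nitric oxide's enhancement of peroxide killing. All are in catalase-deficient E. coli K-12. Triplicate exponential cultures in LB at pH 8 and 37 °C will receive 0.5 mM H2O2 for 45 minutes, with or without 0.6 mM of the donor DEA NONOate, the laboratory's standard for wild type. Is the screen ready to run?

Solution. Notice that one setting is inherited from cells with a target that the screening strains lack. A compound with several actions gives a net response, and each action has its own dependence on dose. Take away the one that justified a high concentration, and a contrary action may erase what is left.

Nitric oxide sensitizes partly by stopping respiration, which takes only about 0.03 mM donor, and partly by inhibiting catalase, which takes about 0.6 mM to approach completion. High doses also protect against peroxide, possibly through iron binding. Without catalase, the student's parent strain will probably show little or no net sensitization. A screen cannot detect the loss of an effect that its parent doesn't display, so the relevant genes would be missed.

The screen is not ready until the donor has been lowered. In the catalase-deficient parent, try 0.06 mM donor with 0.5 mM H2O2 first, then complete a grid of 0, 0.06, 0.15 and 0.6 mM donor against 0, 0.25, 0.5 and 0.75 mM H2O2. Choose a pair at which the surviving fraction falls well below the product of those for each agent alone. Expect this at 0.06–0.15 mM donor. Screen at that pair, including a flavin reductase (fre) deletion as a control that should lose nearly all sensitization.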